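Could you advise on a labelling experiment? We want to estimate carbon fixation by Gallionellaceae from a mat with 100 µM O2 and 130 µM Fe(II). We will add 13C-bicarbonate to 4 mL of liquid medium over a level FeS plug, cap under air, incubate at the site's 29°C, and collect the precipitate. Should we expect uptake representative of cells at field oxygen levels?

Your oxygen enters at the top of the tube, while your sample comes from the bottom. Whenever cells gather far from a supply and against something that consumes it, their exposure can bear little relation to what was provided.

At the face of an FeS plug, oxygen is close to zero even with air overhead. Iron oxidizers are probably dragged there by the minerals they form, and they need oxygen to power fixation. I would therefore expect uptake to err low, though I can't say how far, and you could underrate their contribution to the mat.

Rebuild the tube so that precipitate can collect on a shelf free of FeS. Start with 1–2 mL of plain 0.5% agarose medium. Once it is firm, set 0.5–0.8 mL of FeS agarose to one side with the tube tilted 45°. Match the liquid to the site's major ions, pH and alkalinity. Keep the air, since a headspace reduced to field oxygen would probably starve the shelf. Expect about 70–80 µM O2 and 40–150 µM Fe(II) there. Measure both in sterile tubes, and try shallower liquid to approach your 100 µM before spending any label.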